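A virologist would naturally assume that permissive cells infected with foamy virus will light up a reporter driven by its activator, Tas. Yet most can stay dark, probably because their viral genomes are silent or defective. An independently driven marker reveals them.

A toxicologist might likewise take a living, unbleached coral to be unstressed. But the solvent dimethylformamide can make one species eject its digestive filaments, for unknown reasons, at doses that spare both colour and survival. Each test demands a consequence that need not follow.

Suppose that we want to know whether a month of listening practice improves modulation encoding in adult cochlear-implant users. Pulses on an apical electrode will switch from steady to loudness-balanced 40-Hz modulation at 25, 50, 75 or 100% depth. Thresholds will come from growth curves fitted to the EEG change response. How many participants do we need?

Here, too, one downstream event stands for the whole process, so cases lacking it will count as failures. Encoding corresponds to infection or stress, and the change response to Tas activity or bleaching. For unknown reasons, that response usually disappears below full depth while encoding continues. Thresholds would be inflated or indeterminate however many people we recruited, and improvement could go unseen.

Base the sample size on a pilot measuring the 40-Hz steady-state response in the modulated part of the same trials, about 200 per depth. Because implant artifact can imitate it, sample fast, use the mastoid opposite the implant, and interpolate across each pulse. In each participant, regress phase lag in degrees on frequency at 34, 37, 40 and 43 Hz. The slope divided by 360 should give 0.03–0.05 seconds, whereas artifact gives nearly zero. Since many users already respond at 25%, pilot shallower depths too, then calculate numbers from the between-visit variability of the shallowest significant depth, allowing for unmeasurable participants.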